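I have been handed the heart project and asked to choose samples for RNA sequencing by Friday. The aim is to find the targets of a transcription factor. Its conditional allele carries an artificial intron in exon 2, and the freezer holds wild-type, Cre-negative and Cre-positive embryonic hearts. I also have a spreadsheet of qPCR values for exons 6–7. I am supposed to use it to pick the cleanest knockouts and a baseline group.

A qPCR assay counts every transcript containing its target, whatever is missing elsewhere. That matters because the artificial donor may connect straight to exon 3, leaving out the tail of exon 2. An affected allele can lose that tail from a fraction of its messages before Cre and nearly every message afterwards. Using this spreadsheet, I could reject true knockouts and accept a baseline already short of the factor.

So I need an assay across the tail's junction with exon 3. I will express it and the existing assay as 100 × 2^(−ΔΔCt), calibrated to wild type. If the tail reads lower, I will amplify from exon 1 to several later exons and sequence even the weak bands.

I must also check the map. The site should have been chosen so that losing the tail causes a frameshift and early stop. If so, hearts lacking the tail can qualify despite lingering exon 6–7 signal, ideally with protein loss confirmed. I will submit both control groups.

Other groups' findings vary and there is no known skipping rate, so I should measure before assuming anything.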